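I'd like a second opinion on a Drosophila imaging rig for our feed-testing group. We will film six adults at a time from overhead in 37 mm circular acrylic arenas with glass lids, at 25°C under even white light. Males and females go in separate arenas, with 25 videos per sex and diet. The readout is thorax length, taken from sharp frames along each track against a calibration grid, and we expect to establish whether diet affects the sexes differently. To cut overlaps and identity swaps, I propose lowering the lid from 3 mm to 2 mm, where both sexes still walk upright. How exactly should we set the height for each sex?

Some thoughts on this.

What I care about is whether the lid could create or conceal a sex difference in the response to diet. Females are larger, so a 2 mm gap leaves them less clearance, and a diet that enlarges them leaves less still. That could matter for walking speed or abdominal outline. The readout here, though, is the thorax, a stiff structure whose length is essentially fixed once the adult cuticle hardens. Both sexes walk upright at this height, so compression is not a plausible source of a length difference.

Could posture change the projected length? Foreshortening follows the cosine of the pitch angle, so a five degree tilt costs less than half a percent, and a lower lid should, if anything, restrict rearing. Altered activity could change the number of sharp frames, but a fixed length needs only a few good views per fly. Magnification also varies with distance from the lens, yet a few tenths of a millimetre in thorax height is negligible at a working distance of tens of centimetres. Flies on the wall or lid present the wrong surface, but those frames can be recognised.

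Identity swaps and merged outlines could blur the measurements, and the lower lid should reduce both. Each arena holds one sex and diet, so a swap cannot transfer a fly between the groups being compared, and the 25 videos provide the replication. Tailoring the gap to each sex would tie an apparatus difference to sex without correcting any evident bias.

I would go ahead with 2 mm for both sexes and every diet, set by identical rigid spacers between the floor and the underside of the glass. Calibrate through the lid with the grid at about thorax height, and measure only dorsal views of flies walking on the floor. I am confident that separate heights are unnecessary for this readout.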